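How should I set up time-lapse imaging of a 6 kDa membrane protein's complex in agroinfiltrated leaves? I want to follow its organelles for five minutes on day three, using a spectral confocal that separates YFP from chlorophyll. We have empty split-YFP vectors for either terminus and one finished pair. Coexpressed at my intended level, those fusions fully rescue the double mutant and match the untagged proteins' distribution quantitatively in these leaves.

**Best answer**

Chloroplast glow is the first thing people will warn you about, but your microscope deals with it.

The more interesting issue is using one labelled version of a molecule smaller than its label. Such a load can conceal the features that determine where the molecule goes. With split YFP, reciprocal pairings can both produce good images of different organelles, probably through masked targeting. An uncharacterized pair therefore needs both assignments tested against every marker, along with terminus and expression level.

That error requires the fusions to behave differently from the native proteins. Yours already match in function and distribution, together, in the right tissue and at the right level. Further constructs would answer a settled question.

Use the finished pair at your intended level, include your organelle markers and routine controls, and record live on day three.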